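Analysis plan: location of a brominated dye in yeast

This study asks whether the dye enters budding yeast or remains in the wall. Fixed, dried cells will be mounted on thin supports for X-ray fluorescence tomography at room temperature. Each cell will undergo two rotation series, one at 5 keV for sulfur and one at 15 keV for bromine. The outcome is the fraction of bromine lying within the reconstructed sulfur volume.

Most people would define the sulfur volume first and align the bromine to it using a marker on the support. However, 5 keV exposure can contract even dried cells, pulling wall dye inside the recorded volume while the marker stays put.

We will therefore complete all bromine rotations before any low-energy exposure. Sulfur rotations will come last, with the least exposure that resolves an edge. Because contraction has not been seen consistently across laboratories, the operator will measure each cell in light micrographs before and after the series and flag any change.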